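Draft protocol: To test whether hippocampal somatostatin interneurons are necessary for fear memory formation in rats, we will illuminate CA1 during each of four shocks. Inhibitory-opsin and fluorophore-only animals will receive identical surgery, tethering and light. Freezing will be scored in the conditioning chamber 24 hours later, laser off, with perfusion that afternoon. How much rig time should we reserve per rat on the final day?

Comments: Tissue heating is the usual objection, but identical illumination of the controls accounts for it.

The timetable depends more on the fact that the brain is perturbed during learning and unperturbed during testing. Memories can become tied to the state in which they were made, and look absent outside it. In mice, somatostatin silencing probably changes which principal cells are recruited, and repeating it can uncover fear. If rats behave similarly, you would perfuse them before discovering that they had learned.

Low laser-off freezing therefore wouldn't establish failed formation. Even the mouse findings are mixed, so in rats this is a suspicion to test. Reserve fourteen extra minutes each, plus transfers and cleaning.

1. Add opsin rats shocked without light, and screen for light-evoked freezing before conditioning, with three minutes off and three on.
2. On the final day, record two minutes off, three on and two off, without shocks, through the same fibers at the training wavelength and power.
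3. Do this in both the conditioning chamber and a distinctly novel one, counterbalancing order, since some manipulations may restore freezing only in the former.
4. Run the planned laser-off test.
5. Compare light-period minus initial freezing across groups, looking for a rise that reverses and requires pairing.
6. Suggest impaired formation or consolidation only if recall is poor in every test, silencing is verified and the controls learned.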